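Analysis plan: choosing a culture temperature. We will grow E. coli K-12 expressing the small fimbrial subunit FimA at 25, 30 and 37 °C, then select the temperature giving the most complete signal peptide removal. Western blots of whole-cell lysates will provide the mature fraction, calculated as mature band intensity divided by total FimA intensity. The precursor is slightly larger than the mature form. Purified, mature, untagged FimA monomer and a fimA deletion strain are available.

Each band's position arises from both the protein and the material loaded with it. Lysate can slow a small protein, so mature FimA could run above pure standard and be scored as precursor, distorting the temperature choice. From the first blot, we will mix standard into deletion lysate before adding sample buffer, matching growth conditions, cell equivalents and approximate band intensity. That lane will define the mature position for calculating every fraction. Unspiked deletion lysate will identify background bands. Because the evidence concerns another subunit, CfaB, in one gel system, an adjacent pure standard will show whether FimA shifts.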